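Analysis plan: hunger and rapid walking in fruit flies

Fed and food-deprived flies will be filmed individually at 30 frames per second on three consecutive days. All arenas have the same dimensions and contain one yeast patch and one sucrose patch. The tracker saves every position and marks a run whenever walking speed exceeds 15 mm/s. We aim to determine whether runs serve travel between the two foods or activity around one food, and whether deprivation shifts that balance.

Conclusions about routes will rest on each run together with its surrounding track. Flies can leave a patch before reaching the threshold and slow down before arriving, so the run alone may make a crossing look like activity at one food.

1. We will merge fragments of one movement, provisionally those under 0.8 s apart. Counts, durations and speeds will be measured on these unextended runs.

2. We will extract positions from onset − w to offset + w, initially with w = 1 s, and plot the portions before, during and after the run in three colors.

3. Since that value has not been validated for this assay, we will set w by when run-aligned speed returns to baseline and confirm it on video. Windows overlapping another run will be flagged.

4. Every event will receive two labels, one for the run and one for the extended path. The categories are yeast only, sucrose only, both and neither. Single-patch labels may include bare floor. Visit order will supply the direction of crossings.

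5. For each labeling, we will fit the multilevel multinomial model log[P(category)/P(neither)] = feeding state × day + fly-specific intercept and day slope. We will compare predicted probabilities, because coefficients can mislead if "neither" is rare in one group.

6. We will repeat the analysis with w halved and doubled. As longer paths touch more patches regardless of behavior, we will also label equally long windows without runs, matched for fly, part of session and starting zone.

7. We will report both analyses, using the first to describe where flies move quickly and the second to describe their routes. A group difference confined to the unextended labels will not be presented as evidence that hunger changes where flies travel.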